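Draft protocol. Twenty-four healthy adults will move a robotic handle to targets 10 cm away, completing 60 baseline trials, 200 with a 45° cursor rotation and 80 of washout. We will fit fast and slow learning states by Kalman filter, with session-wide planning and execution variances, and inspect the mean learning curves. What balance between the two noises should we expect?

Comments. The form of the randomness is dictated here, and a fit given the wrong form bends its other estimates to compensate. In animal tracking, insisting on Gaussian scatter makes a model explain stray frames as switches of behaviour.

Here the rigid choice is the session-wide variance, although reaches become more variable early in learning. Expect too much execution noise and too little planning noise, even with excellent mean curves. The probable reason is that the fast state gets noisier as it gets larger, so amend the analysis:

1. Add a model with fast planning variance s² + κ²x_f², x_f being the fast state.
2. Add a rival whose execution variance grows with the squared previous error.
3. Subtract each person's noise-free trajectory, compute lag-one autocovariance in 21-trial windows, and average across people.
4. Compare with identically treated simulations of all three models, which discriminates more clearly than AIC. An early rise favours planning noise, and a dip favours execution noise.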